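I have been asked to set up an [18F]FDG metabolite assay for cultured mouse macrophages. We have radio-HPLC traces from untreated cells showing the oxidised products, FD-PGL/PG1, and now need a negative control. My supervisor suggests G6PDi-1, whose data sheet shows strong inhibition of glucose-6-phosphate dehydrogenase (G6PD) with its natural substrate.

I cannot assume this control will be negative. Like the steroid inhibitor DHEA, G6PDi-1 can push both uptake and FD-PGL/PG1 upwards despite blocking glucose-6-phosphate oxidation. G6PD knockdown is a better candidate, since it can remove much of the peak, whereas silencing hexose-6-phosphate dehydrogenase may achieve little.

I will silence each separately, verify by immunoblot, and label intact macrophages, adopting whichever knockdown lowers the peak. I will also assay lysates on FDG-6-phosphate with and without the drug. Findings differ among groups, so I must see how macrophages respond before fixing the protocol.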